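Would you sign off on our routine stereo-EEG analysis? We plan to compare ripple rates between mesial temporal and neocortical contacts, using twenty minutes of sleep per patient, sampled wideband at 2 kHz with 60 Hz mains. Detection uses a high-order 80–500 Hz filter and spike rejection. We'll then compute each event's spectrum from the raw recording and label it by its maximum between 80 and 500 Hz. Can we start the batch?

One setting catches my eye: the search for a maximum has inherited the detector's limits. When a peak lies beyond the limits of a search, you get back the best point inside, with no warning. And detectors do collect such peaks, because a burst of short duration extends well to either side of its centre frequency, overlapping even a sharply bounded passband.

For you, that means strong gamma at 65 or 70 Hz will be accepted as a real oscillation and labelled a ripple near 80 Hz. Both of your regions produce such events, so both rates are liable to be high, and you can't assume that the errors cancel.

Events detected between 80 and 500 Hz can peak below 80 Hz, and raw spectra reveal that only if you look there. Keep the unfiltered signal, using a one-second Stockwell transform read at the envelope maximum. Deal with your 60 Hz line noise first, so that it can't pose as a peak, then bring the search floor down to about 60 Hz. Plot each patient's peak frequencies, and go lower, if noise allows, should they bunch or stop abruptly at the floor. Run the batch once the output lists peaks below 80 Hz as gamma, with a rate per channel alongside ripples and fast ripples.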